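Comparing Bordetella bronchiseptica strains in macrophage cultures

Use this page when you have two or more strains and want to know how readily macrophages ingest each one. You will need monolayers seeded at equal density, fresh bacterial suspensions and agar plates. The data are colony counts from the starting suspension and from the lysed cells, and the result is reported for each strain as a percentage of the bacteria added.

1. Establish the gentamicin dose for every strain first. Incubate the full inoculum in cell-free medium with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes, wash, and plate it all. Accept the lowest dose that consistently gives no colonies. True recovery can be just 0.01% of input, so even 99.9% killing is inadequate.
2. Plan on about 1 mg/mL, tenfold above the standard enteric dose. Support for this value is limited, so let your titration overrule it.
3. Infect for one hour at roughly 100 bacteria per cell. Do not centrifuge cytotoxic strains, because forced contact speeds necrosis and exposes ingested bacteria to the drug.
4. Apply the chosen dose for 30 minutes at 37 °C. Rinsing cannot replace this step, because adherent bacteria remain.
5. Measure lactate dehydrogenase in the medium. A reading above uninfected controls indicates leaky cells and calls for fewer bacteria or a shorter infection.
6. Wash, lyse in 0.5% Triton X-100, and plate. Report 100 × recovered CFU / input CFU to allow for unequal inocula.
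7. Verify differences by microscopy that separates internal from surface bacteria, since concentrated gentamicin might enter cells.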